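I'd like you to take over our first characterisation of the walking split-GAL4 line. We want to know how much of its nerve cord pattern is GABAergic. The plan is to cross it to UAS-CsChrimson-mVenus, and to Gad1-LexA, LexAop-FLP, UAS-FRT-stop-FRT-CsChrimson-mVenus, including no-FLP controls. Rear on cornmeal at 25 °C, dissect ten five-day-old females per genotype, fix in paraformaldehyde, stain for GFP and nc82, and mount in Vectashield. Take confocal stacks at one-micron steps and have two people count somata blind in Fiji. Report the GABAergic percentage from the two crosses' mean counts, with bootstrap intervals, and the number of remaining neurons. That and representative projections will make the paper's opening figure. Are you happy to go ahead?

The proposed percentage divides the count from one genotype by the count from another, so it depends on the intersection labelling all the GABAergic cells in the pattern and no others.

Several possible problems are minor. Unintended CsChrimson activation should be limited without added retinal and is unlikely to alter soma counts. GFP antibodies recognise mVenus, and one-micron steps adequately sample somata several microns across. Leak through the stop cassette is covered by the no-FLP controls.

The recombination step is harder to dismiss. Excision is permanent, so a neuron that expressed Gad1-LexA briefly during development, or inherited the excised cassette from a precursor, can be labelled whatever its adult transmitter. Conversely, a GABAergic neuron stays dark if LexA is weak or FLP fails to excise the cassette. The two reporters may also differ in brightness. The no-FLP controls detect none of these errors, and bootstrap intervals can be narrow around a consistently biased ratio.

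The difference between reporters raises a more basic question: must the intersection's cells be among those counted in the parent at all? The parent count includes only what one reporter reveals in one genotype. A separate transgene may respond differently to weak split-GAL4 activity and, once flipped, label neurons that the plain cross never shows. No-FLP controls would stay dark in those cells. Even with complete excision and perfectly GABAergic labelling, each outside cell would inflate the percentage and be subtracted from a total that never included it. An intersection smaller than the parent would not exclude this.

How many such cells exist here is unknown, so neither the ratio nor the difference is justified. The work should go ahead with Gad1 fluorescent in situ hybridisation on cords from the plain cross, scoring every mVenus-positive soma to obtain the percentage and remainder within each animal. The intersection count should be reported separately under its own genotype.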